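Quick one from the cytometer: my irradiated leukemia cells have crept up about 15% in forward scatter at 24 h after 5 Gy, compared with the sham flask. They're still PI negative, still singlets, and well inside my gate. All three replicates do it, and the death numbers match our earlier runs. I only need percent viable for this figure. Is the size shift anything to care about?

No, that's expected. Irradiated cells commonly arrest in G2 and keep growing, so a 15% rise in forward scatter at 24 h after 5 Gy is ordinary. They're still inside your gate and your death numbers match earlier runs, so report percent viable (PI negative) as planned.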